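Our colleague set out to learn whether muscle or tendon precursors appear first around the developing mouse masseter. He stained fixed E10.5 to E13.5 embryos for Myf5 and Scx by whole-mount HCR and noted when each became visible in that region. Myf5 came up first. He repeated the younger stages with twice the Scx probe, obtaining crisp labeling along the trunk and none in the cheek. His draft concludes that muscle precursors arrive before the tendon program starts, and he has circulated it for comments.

**Review.** The conclusion depends on the young cheek truly lacking Scx, which this preparation cannot establish. Faint facial expression can go unseen in a fixed whole mount even when extra probe brightens the trunk. The repeat therefore leaves the central doubt intact.

He should redate both genes using HCR on fresh-frozen sections. That means freezing staged, unfixed heads in OCT, cutting 12–20 µm serial sections across the masseter region, and only then fixing for about 15 minutes in cold 4% paraformaldehyde. After ethanol dehydration, rinsing, and prehybridization, he can apply both probe sets at 4–16 nM.

The supposedly Scx-free stages matter most. He should continue earlier until sections show nothing, requiring positives to exceed no-probe controls across adjacent sections and several embryos under identical imaging conditions. If both genes emerge together, the draft must call their order unresolved. Tendon identity also needs position and other markers.

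Evidence for this failure is qualitative and its cause is unproven, so he should show both preparations without attributing any difference to probe penetration.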